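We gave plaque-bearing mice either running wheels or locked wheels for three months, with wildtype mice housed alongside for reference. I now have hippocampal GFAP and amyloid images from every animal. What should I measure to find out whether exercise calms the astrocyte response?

Most people would compare whole-hippocampus GFAP coverage, but fading between plaques can push it below wildtype while reactive clusters persist, mimicking a benefit.

Threshold uniformly, then size-filter the same mask, piloting a 1400 µm² minimum before fixing it. For each subregion, report total coverage (100 × positive area / region area) beside clustered coverage (100 × retained area / region area). If exercise changes plaque load, also examine clustered coverage divided by load in plaque-bearing mice, remembering that load alone can shift this ratio.

Findings vary across labs, so check overlays and whether your two measures actually diverge.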